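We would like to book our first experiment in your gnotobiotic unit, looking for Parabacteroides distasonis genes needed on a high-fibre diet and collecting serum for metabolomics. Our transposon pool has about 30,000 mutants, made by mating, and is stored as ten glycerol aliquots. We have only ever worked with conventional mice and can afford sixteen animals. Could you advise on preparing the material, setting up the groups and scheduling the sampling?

Sixteen mice will support one good diet comparison.

1. Before booking, test an aliquot for surviving E. coli donor, which can thrive in germ-free mice and alter metabolites. Use E. coli qPCR and aerobic LB plates, supplemented for any auxotrophy. If donor grows, reselect with gentamicin and retest.
2. Expand once, freeze single-use stocks and sequence to confirm diversity.
3. Assign eight mice to high fibre and eight to a matched control, housed in pairs and balanced by sex. Start irradiated diets a week early.
4. Gavage about 10⁸ CFU, saving input pellets.
5. Collect faeces on days 1, 4 and 7, then caecal contents and serum on day 14, alternating groups within two hours. Repeat the donor check on the gavage culture and day 7 faeces, since a few missed cells can expand.

Take a small pre-gavage bleed too, to help separate diet from colonisation effects. Serum will reflect the whole pool rather than individual genes.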